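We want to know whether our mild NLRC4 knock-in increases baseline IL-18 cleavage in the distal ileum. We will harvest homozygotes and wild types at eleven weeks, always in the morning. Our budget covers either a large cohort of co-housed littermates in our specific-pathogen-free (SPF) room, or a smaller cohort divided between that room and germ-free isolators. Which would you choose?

Consider whether your mutation is the only thing producing the signal. Where a natural input does the same work as an engineered one, the engineered contribution gets underrated. Cell biologists meet this with artificial tethers between organelles: two designs can perform alike until the cell's own tether is depleted, probably because native contacts cover up the difference.

In your ileum, the natural input comes from resident bacteria. Co-housing evens out their effect but leaves it in place, so the large cohort could give you a precise estimate near zero for a mutation that really is active.

Choose the divided cohort. Normal microbiota probably induce enough IL-18 to bury a mild phenotype, whereas germ-free wild types have almost none and mutants can go on making it. Rederive heterozygous embryos, intercross for littermates, and verify sterility by culture and 16S PCR. This rests on one line, and yours might need microbial ligands, so retain both SPF groups. Blot whole ileum for cleaved IL-18, then test whether the mutant-minus-wild-type difference is larger germ-free than SPF.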